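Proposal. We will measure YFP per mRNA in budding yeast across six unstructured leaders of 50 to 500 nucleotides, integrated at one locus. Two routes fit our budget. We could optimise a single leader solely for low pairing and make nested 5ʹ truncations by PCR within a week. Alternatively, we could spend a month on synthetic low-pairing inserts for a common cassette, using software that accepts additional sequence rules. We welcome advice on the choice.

Review. The quick route assumes that optimising for one criterion leaves everything else neutral. Usually it shifts composition, and even a perfectly uniform bias puts about ten times as many copies of a favoured pattern into ten times the length.

For unpaired leaders, those patterns can include cytosine-rich motifs reported to hinder yeast initiation. Nested truncation would remove them progressively while also replacing the cap-proximal sequence. The short leaders would probably look better than their length warrants, and we might wrongly call scanning rate limiting.

I support the cassette, provided that its rules stop motifs from accumulating and inflating the apparent length effect. Exclude known repressive motifs and upstream start codons from the inserts, fixed ends and junctions. Have the cassette supply the first 45 nucleotides and the start codon context. Both measures are needed because their separate contributions are unresolved. Together they can turn an apparent eightfold decline into about twofold, although that expectation comes from a single reporter. If our curve is much steeper, we should redesign the suspect segments at constant length before interpreting it.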